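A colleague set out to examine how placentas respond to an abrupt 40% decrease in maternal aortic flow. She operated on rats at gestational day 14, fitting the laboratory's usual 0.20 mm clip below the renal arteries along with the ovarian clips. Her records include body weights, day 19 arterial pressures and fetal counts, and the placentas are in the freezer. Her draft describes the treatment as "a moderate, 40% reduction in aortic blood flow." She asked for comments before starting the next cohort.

Using the customary clip and quoting the customary percentage is common practice, but that percentage does not apply to aortic flow at placement. Expect even a 0.23 mm gap to eliminate more than four fifths of the flow, and hers to be at least as restrictive. Milder tissue deficits later in pregnancy probably reflect compensation. The draft should therefore describe the frozen placentas as coming from severe, conventional RUPP, with flow unmeasured.

To answer her original question, she should roughly double the gap, to 0.43 mm. This is a provisional value from older work, so she should also obtain 0.38 and 0.48 mm spacers and run pilot dams. A transit-time probe belongs between the clip and the iliac bifurcation, recording under constant anesthesia from ten minutes before placement until five minutes after. The percentage lost in each dam is 100 × (1 − postclip flow / preclip flow). She should loosen or tighten gradually toward 40%, since small gap changes can shift flow considerably.

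The next cohort still needs hindlimb checks, fetal counts and pressure measurements, as the gentler clip may yield a different degree of hypertension.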